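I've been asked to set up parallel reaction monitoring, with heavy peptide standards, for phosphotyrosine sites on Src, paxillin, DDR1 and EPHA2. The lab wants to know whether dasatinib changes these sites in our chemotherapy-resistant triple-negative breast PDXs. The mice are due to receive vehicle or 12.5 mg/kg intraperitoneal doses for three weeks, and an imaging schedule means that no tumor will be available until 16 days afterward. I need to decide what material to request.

These models still show reduced phosphorylation of Src family kinases, their substrates, DDR1 and ephrin receptors one to three weeks after this regimen. Day 16 sits inside that window, and the difference is in the tissue, whichever acquisition mode I use. Requesting a freshly dosed group because dasatinib clears quickly would spend mice on a question the imaging tumors can answer.

I need three to five flash-frozen tumors per arm per model, including any that regrow, since those show the decrease as well. I'll spike equal amounts of the standards into equal amounts of digest, enrich for phosphotyrosine and measure light-to-heavy ratios. Within each model, I'll take log2(ratio / mean vehicle ratio) and test the arms against each other with Benjamini–Hochberg correction.

I'll also log tumor size and days off drug, and measure unmodified peptides in the unenriched digest so that I can tell whether the proteins themselves become scarcer. My request will be for the day 16 tumors and their vehicle controls.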